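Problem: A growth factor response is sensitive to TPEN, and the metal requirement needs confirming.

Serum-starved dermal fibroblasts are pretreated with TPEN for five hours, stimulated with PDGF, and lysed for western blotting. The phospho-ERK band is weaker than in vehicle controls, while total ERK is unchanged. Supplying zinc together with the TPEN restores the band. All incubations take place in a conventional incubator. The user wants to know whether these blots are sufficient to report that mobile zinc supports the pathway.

Diagnosis: The blots leave the metal unidentified. TPEN can deplete copper, manganese and some iron as well as zinc. Strongly bound Cu(I) is vulnerable because, once on TPEN, it reacts with oxygen to form a much more stable Cu(II) complex. Added zinc fills the chelator, is released slowly, and so prevents copper loss as well. A restored band is expected for either metal.

Remedy: Add a selective copper chelator and its loaded control, as follows.

1. Establish tolerated doses. Try 10 µM PSP-2 for five hours, and expect fibroblasts to lose around half their copper with little change in the other three metals. Check viability for TPEN, PSP-2 and copper-loaded PSP-2, and titrate again for longer treatments.
2. Run the deciding comparison on one blot, using cells given vehicle, TPEN, PSP-2, or PSP-2 preloaded with an equal molar amount of Cu(I). PSP-2 is used because it penetrates cells and selects for Cu(I). Do not substitute bathocuproine disulfonate, which cannot get in.
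3. Assign only surplus lanes to other doses or zinc-loaded TPEN. The latter reports whether an unoccupied chelator is necessary.
4. Verify depletion in matched dishes by inductively coupled plasma mass spectrometry when material allows. Without this, an inactive PSP-2 lane could simply reflect too low a dose.

Reading the blot: Match the pattern to its meaning.

| Pattern | Meaning |
|---|---|
| PSP-2 weakens the band, but its copper complex does not. | Copper is implicated. Zinc is neither established nor excluded. |
| Only TPEN weakens it, although PSP-2 lowered copper. | Zinc is more likely, but manganese and iron remain possible. Confirm by imaging zinc or altering its transporters. |
| Loaded chelators also weaken it. | The effect may be unrelated to metal removal. |

Limits: Direct evidence for the oxygen requirement comes from buffer. Expect less copper capture when oxygen is scarce or free zinc is high, and check by measuring cellular copper.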